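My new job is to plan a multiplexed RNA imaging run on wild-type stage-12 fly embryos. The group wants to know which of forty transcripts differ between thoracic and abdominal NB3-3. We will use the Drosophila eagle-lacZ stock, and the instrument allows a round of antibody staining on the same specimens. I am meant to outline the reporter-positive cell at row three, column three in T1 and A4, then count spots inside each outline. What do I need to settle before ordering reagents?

I need to settle cell identity first. T1 has five Eagle-positive neuroblasts per hemisegment, while A4 has four, and the fifth occupies the coordinate I was given. My list of regional differences would really compare two distinct stem cells.

So the antibody round must cover Msh and Deadpan as well as the reporter. I will use Deadpan to exclude progeny, pass over NB6-4 and NB7-3 at the rear, and outline the remaining Eagle-positive neuroblast that lacks Msh. In T1 it should have the Msh-positive extra cell directly on its medial side. NB2-4 is Msh-positive too, but lies laterally.

Why does the abdomen lack that cell? The Hox genes Ubx and abd-A exclude it there. That is established, although my choice of outline does not rest on it, since I can read identity from the stain.

I can check the outlines in T3 and A1 of one embryo, where Msh in the T3 cell alone would expose a mismatch. I am ordering both antibodies and counting spots in the Msh-negative cells.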